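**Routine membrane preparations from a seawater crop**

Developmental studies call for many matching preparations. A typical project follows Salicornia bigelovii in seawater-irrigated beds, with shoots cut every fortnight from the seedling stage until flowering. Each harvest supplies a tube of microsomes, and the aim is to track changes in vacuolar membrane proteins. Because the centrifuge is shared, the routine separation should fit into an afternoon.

Begin with an overnight calibration, since the familiar band above 22% sucrose would miss most of this plant's tonoplast. Its expected position, around 26–31%, is approximate and needs checking. Separate young and mature samples on continuous 20–45% (w/w) gradients for about 14 hours at 100,000 × g in the cold. Plot V-ATPase and contaminant markers against refractometer readings, then make routine steps that enclose the V-ATPase peak. If calibration must wait, 23% over 33% for three hours is an untested starting point. Take that interface, and assay the upper band and pellet before discarding either.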